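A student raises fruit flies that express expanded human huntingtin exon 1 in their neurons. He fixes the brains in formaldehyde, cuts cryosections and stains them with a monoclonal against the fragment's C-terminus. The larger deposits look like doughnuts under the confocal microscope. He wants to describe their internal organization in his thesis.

**Question 1. Can he write that the deposits are hollow, or too compact for IgG to enter?**

He can claim neither. A huntingtin inclusion outlined by one clone can be filled by another, even one against the same domain. So far, he has shown only that the C-terminal epitope is detectable at the edge.

**Question 2. Which experiment should come next?**

He should apply his antibody together with one against the pure proline repeats, raised in another species, and include nontransgenic brains as controls. He should skip retrieval, which could change the contrast under test. He then plots both signals along a line through each deposit's center. Several repeat clones are worth trying, because any one may fail.

**Question 3. How should he interpret the plots?**

Repeat signal inside the doughnut argues against general IgG exclusion and suggests that edge and center offer different epitopes. If every clone draws a doughnut, poor penetration, masking and epitope loss all remain possible. These patterns are known from cultured cells and one mouse model, so his own sections must show whether flies behave alike.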